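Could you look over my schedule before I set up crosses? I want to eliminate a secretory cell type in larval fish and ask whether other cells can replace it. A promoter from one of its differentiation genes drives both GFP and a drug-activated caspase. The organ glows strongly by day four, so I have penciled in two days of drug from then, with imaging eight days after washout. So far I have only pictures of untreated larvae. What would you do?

Start the drug only after the organ's developmental proliferation has dropped. Strong GFP does not tell you when that happens. A rapidly growing organ may contain immature cells that turn on your promoter after washout, and their expansion could pass for replacement from another source.

First, give untreated larvae 48-hour EdU pulses at successive ages. Pilot one ablation before labeling declines and one after. For zebrafish acinar cells, waiting means using 5 µM AP20187 at 7–9 days post fertilization. Your tissue needs its own test, as the rule is unverified elsewhere and the escape mechanism is inferred.

Next, sample every second day from washout through day 8, with EdU over the preceding 48 hours. Your single late endpoint could make both schedules look alike.

Choose between them on days 2–4, dividing treated volume by that of same-age controls. Back this up with nuclear reporter counts and qPCR for differentiation markers. You want almost no reporter-positive cells taking up EdU. If many do, move the start later, since a higher dose cannot kill cells that lack the caspase.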